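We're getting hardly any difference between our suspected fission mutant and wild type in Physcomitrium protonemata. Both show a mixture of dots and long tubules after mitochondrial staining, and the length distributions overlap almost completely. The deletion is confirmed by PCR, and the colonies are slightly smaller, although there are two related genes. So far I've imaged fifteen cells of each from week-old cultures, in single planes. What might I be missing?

My best bet is that the two related genes are covering for the deletion, but your imaging could also hide a moderate phenotype. Single planes cut long tubules into dots and short pieces, so fix that first.

Take fast stacks through the cell at about 0.4 µm steps, and measure mitochondrial number per cell volume and the fraction of mitochondrial volume in the largest object. Both reveal connectivity better than pooled lengths do.

Cell variation is the next suspect, since week-old cultures mix chloronemata and caulonemata of different ages. Choose one type and position, such as the subapical chloronemal cell, and score about 30 cells per genotype blind, across three independent cultures. Keep staining brief and mounts fresh, because stress can change shape in both lines.

If matched stacks still overlap, confirm loss of the transcript by RT-PCR, as junction PCR alone can miss a retained copy. Consider imaging both lines unstained with a mitochondrial fluorescent protein, since MitoTracker Red can make Arabidopsis mitochondria look longer, and a similar effect in moss, though uncertain, could blur a mild difference. Check which relatives are expressed in protonemata, then make double and triple knockouts with CRISPR, using inducible knockdown if those prove lethal. Strong elongation there would support redundancy.

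The smaller colonies aren't yet evidence of a fission defect. Check them in a second independent line, and test ploidy by flow cytometry, because protoplast transformation sometimes produces diploids.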